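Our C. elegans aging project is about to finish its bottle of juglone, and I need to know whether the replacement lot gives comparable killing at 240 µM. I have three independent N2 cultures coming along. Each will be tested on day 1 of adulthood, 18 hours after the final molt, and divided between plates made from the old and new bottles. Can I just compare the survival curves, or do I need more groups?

Yes, compare the curves directly. Additional ages matter when day 1 adults serve as the baseline for a claim about aging. Juglone resistance can rise until about day 3, leaving day 1 worms more sensitive than much older ones. Labs differ on that early trend, so check it with a pilot whenever you compare ages. Here, both bottles are tested on the same cohort at the same hour after the molt, so age cannot create a difference between them.

1. Decide beforehand how large a difference in survival time would matter to your project, using your usual variation between runs as a guide.
2. Make both stocks fresh in the same solvent and protect them from light. Pour both sets of 240 µM plates from one batch of agar and dry them equally, because juglone loses activity after preparation.
3. Divide each culture at random, placing at least twenty worms on each lot. Include a plate with solvent alone to reveal handling deaths.
4. Have someone code the plates. Start the exposures together and keep them on the same incubator shelf.
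5. Score touch responses hourly. Apply one rule for death throughout, and censor animals that crawl off the agar.
6. Draw Kaplan–Meier curves and compare lots with a log-rank test stratified by culture. For each culture, also divide median survival on the new lot by median survival on the old lot. Summarize those ratios on a log scale with a confidence interval.
7. Accept the replacement if that interval lies within your chosen margin. A nonsignificant test alone does not establish equivalence, so add cultures if the interval is too wide.

If the lots agree, record the changeover date and carry on. Your day 1 animals are sufficient for this question.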